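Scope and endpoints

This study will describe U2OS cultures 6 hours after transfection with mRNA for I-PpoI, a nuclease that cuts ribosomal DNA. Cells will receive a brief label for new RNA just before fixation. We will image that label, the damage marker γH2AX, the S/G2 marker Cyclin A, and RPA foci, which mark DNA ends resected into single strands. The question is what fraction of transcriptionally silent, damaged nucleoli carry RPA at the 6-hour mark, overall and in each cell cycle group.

We will analyze one fixation, at 6 hours. A lone late sample causes trouble when it is used to infer whether resection depends on cell cycle stage. In U2OS cells transfected with I-PpoI mRNA, resection is mainly confined to S/G2 for 2 hours and emerges in G1 by about 4, so late images miss the initial restriction. Our endpoint is the condition of the nucleoli at 6 hours. A G1 nucleolus carrying RPA by then belongs in the count, whenever its foci formed.

We will score γH2AX and RPA in and around each nucleolus, and RNA label within it. Cells given catalytically inactive nuclease will supply background and normal transcription levels, separately for Cyclin A-positive and negative cells. For each transfection, we will divide the number of silent, damaged, RPA-positive nucleoli by the number of all silent, damaged nucleoli.

Fractions will be reported overall and by Cyclin A status as 6-hour values, with their spread across independent transfections. All coverslips will be fixed at that time as planned.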